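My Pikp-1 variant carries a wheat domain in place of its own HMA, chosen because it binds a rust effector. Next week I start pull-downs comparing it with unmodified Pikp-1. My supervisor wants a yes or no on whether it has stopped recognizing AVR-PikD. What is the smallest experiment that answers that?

Take your yes or no from cell death with Pikp-2, testing both receptors with both effectors alongside no-effector and no-helper controls. A pull-down cannot settle it, because AVR-PikD can associate with the unchanged parts of the receptor without activating it. From the first blot, include Pikp-1 with its HMA removed and the flanks joined. If AVR-PikD comes down with that too, but neither binds the purified wheat domain nor activates your variant, the band reflects unproductive association and the old recognition is lost.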